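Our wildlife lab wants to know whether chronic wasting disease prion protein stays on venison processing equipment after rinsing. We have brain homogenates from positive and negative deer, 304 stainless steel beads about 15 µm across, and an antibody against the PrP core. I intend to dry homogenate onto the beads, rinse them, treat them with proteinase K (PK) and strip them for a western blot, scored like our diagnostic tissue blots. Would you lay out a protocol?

The most important change is to your scoring. In tissue homogenate, PK trims resistant PrP by about 6–8 kDa. PrP digested while dried on steel can instead remain at its original position with reduced intensity, so your diagnostic rule could miss contaminated beads. Base the call on survival compared with negative-deer beads.

1. Coat separate beads with positive and negative homogenate, then dry and wash them identically.
2. Set up both bead types and both free homogenates, each with and without PK.
3. Begin with 25 µg/mL PK for 30 minutes at 37°C, shaking so that the beads stay suspended.
4. Add reducing sample buffer straight into the digest to keep any released fragments. Heat at 95°C for 10 minutes and load supernatant from equal amounts of beads, handling it as infectious.
5. Probe with your core antibody and examine both the full-length region, roughly 25–35 kDa, and the truncated region, roughly 19–30 kDa.
6. Verify that both undigested bead samples show convincing PrP, that PK clears negative beads and negative homogenate, and that positive homogenate shifts. Cleared negative beads show that sticking to steel does not by itself protect normal PrP. If they retain bands, titrate PK until they clear.
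7. With those conditions met, call any PrP remaining on positive beads resistant, shifted or not. Expect some fading, but impose no intensity ratio.
8. Confirm seeding activity by putting beads directly into a real-time quaking-induced conversion assay. Use the largest load that leaves negative controls negative, trying about 750 µg per well first.

Evidence for unshifted survival is thin and comes from mouse-adapted prions on 316L steel, so let these controls reveal how deer prions behave on your alloy. An N-terminal antibody can test whether the survivors are really full-length. Finally, a blank blot would not show that rinsing removes infectivity, since that requires a bioassay.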